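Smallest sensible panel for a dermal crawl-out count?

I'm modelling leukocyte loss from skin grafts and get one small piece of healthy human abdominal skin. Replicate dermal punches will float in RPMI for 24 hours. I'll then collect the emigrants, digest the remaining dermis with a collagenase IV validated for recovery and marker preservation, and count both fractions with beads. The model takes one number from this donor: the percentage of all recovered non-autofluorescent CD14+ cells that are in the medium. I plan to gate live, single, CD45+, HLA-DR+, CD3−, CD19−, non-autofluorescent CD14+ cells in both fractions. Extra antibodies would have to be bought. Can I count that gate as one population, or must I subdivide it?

The required quantity is M/(M + D) × 100, where M and D are the bead-corrected numbers of gated cells in the medium and digested dermis. Subdivision is necessary only if it changes one of those totals or if the model needs separate subset values.

The gate may well contain several kinds of cell, including monocyte-derived macrophages and CD14+ dendritic cells, with different tendencies to emigrate. However, the pooled percentage is already the average of their individual percentages, weighted by recovered abundance. Splitting them and adding them back together returns the same number. Heterogeneity would matter when transferring the result to tissue of different composition, but it does not invalidate this donor's measurement.

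Contamination by other lineages is the next consideration. Strongly autofluorescent resident macrophages largely stay in the tissue and would inflate the denominator, but the gate explicitly excludes them. T and B cells are removed by CD3 and CD19, while the HLA-DR and CD14 requirements exclude most granulocytes and other lymphoid cells. Any residual blood monocytes should be few in healthy skin and fall within the stated definition.

Unequal measurement of the two fractions could distort the ratio, since only one is digested. The collagenase is validated for both recovery and marker preservation, which addresses that concern, and beads correct for differences in the volume acquired. Cells may also die or alter CD14 expression during culture. That would complicate a claim about the fate of the starting population, but the requested value concerns cells recovered at 24 hours, and both fractions are classified at that same endpoint.

Count the gate as one population, using the planned panel, and buy no extra antibodies. Report the bead-corrected count in the medium as a percentage of the combined medium and digest counts. Confidence is high that subdivision would add nothing to the number this model requires.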